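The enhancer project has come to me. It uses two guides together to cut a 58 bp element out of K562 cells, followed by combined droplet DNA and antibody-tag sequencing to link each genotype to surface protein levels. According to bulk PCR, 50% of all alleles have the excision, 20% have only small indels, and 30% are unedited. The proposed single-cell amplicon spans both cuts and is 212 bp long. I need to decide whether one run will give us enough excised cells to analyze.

What will the excised allele look like in the library? It will be 212 − 58 = 154 bp, and products below about 170 bp are suspect in droplet panels. We made this deletion deliberately, but it is still longer than 40 bp and sits in a short amplicon. It could be badly undercounted with both primer sites untouched, and I shouldn't count on a smaller product amplifying better.

For planning, I'll take total editing minus the long deletions: 70% − 50% = 20% reported editing, if missed alleles are read as unedited. Hardly any of that would be the allele we care about. Excised cells could also land in my unedited group and blur the protein comparison.

I therefore can't promise that one run is enough. First I'll put one population through bulk and droplet sequencing and compare the excision's share, checking junction reads and depth in uncalled cells. I'll also try an amplicon near 280 bp, provided its reads cover the cuts. Neither the size of the loss nor that fix is well established, so the pilot will decide.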